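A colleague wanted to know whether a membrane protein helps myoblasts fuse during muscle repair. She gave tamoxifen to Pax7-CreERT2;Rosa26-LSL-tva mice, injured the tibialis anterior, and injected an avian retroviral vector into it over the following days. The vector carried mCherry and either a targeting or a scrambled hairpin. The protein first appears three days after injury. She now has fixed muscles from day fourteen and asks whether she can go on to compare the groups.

Her design is sound, and she can make the comparison.

Injuring muscle to help infection causes trouble when the question is whether a gene keeps satellite cells quiescent, because the damage activates them whichever hairpin they receive. For that question, one leaves the muscle alone and gives concentrated RCAS by tail vein on three successive days. This can label enough cells despite the vector's preference for division, with controls over 95% Pax7+ and under 5% MyoD+ after three weeks. Experience with that route differs among labs, so it needs a labeling pilot.

Her protein, however, appears only after injury, and its proposed job is fusion during repair. There is no resting state to protect. The injury creates the process she is studying and supplies the dividing cells that RCAS infects most readily. She should finish in the ordinary way.

1. She should confirm that the hairpin lowers the protein, using infected myoblasts at a stage when they normally express it.
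2. She should code the samples, cut sections at matched levels, and image mCherry, laminin and nuclei.
3. She should identify regenerated fibers by their central nuclei and check that the damaged area is similar between groups.
4. Within that area, she should measure the size of labeled fibers and their nuclei per cross-section, and count the labeled cells that remain single.
5. She should stain neighboring sections for Pax7 and myogenin to help distinguish a failure to differentiate from a failure to fuse.
6. She should calculate one value per mouse for each measure and compare targeting with scrambled animals.

Smaller labeled fibers with fewer nuclei, together with more differentiated but unfused cells, would support a role in fusion. Plenty of red fibers in the controls is just what normal repair should produce, and gives her no reason to repeat the work in uninjured mice.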